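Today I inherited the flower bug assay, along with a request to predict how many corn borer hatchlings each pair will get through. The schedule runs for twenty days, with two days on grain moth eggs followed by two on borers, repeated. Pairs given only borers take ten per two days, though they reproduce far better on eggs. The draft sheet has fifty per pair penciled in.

Fifty assumes my bugs will be as hungry as ones that never see eggs. I expect them to mostly wait for the next good meal, probably living on reserves. I'll therefore multiply the baseline by about 0.3, giving three borers per period and fifteen overall. That is 15% of the hundred eaten on borers alone. The factor is thinly supported, so I'll first run both diets for several cycles, offering equal surpluses and correcting the counts with predator-free dishes. The rearing order must still cover every larva offered.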